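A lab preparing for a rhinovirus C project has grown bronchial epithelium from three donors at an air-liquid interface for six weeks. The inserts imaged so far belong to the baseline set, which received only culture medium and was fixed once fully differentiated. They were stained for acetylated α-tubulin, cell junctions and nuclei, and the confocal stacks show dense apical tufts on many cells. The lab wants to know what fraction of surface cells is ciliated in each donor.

A cell shows a tuft when it belongs to the ciliated lineage, has grown cilia and has kept its apical tubulin. It follows that:

Tufted fraction = ciliated-lineage fraction × share of those cells displaying a tuft.

The last term can fall well below one by 12 hours after rhinovirus C infection, when tubulin can disperse while the transcription factor FOXJ1 persists. Identity should then be assigned by FOXJ1, with cilia recorded separately. Labs have had mixed results on this, so it may not hold everywhere and should be checked against mock cultures when the infections begin.

These inserts, however, received only medium, so no infection has disturbed their tubulin. They are also mature, so relatively few cells should still be waiting to grow cilia. The last term is close to one, and ordinary tuft scoring is appropriate.

Choose fields without regard to their appearance, outline surface cells using the junction stain, and mark each cell that has an apical tuft. For each donor, divide tufted cells by all surface cells counted, and report that fraction.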